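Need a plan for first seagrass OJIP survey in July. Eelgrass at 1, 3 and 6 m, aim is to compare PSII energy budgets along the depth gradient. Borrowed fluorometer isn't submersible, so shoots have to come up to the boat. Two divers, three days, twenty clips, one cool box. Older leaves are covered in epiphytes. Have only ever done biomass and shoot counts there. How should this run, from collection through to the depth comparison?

I'd sample all three depths each day, on a new transect daily, so that depth isn't confounded with weather. Aim for two rounds of six shoots per depth, each using eighteen clips. Work in the same early morning window, rotate the depth order as safe dive profiles allow, and correct depths for tide. Record temperature and light at each depth, ideally with loggers.

Have the divers take whole shoots at least 2 m apart and put them into labelled opaque bags of seawater at depth. Keep the cool box shaded and at seabed temperature with regular water changes. Use the second-youngest leaf, at a fixed distance above the sheath, say 5 to 10 cm, which avoids most epiphytes. Gently wipe off any film, attach the clip under shade and keep the leaf submerged until reading.

Dark-adapt in the clips for 20 to 30 minutes, keeping total time since collection similar and preferably under an hour. Blot lightly and give one 1 second pulse at about 3,000 µmol photons per square metre per second, with identical settings throughout. Do a shore trial first, comparing 15, 30 and 60 minutes of darkness and checking that the pulse saturates. If blades don't fill the aperture, mask all clips identically with non-fluorescent black tape rather than overlapping leaves. Export and inspect the raw curves each evening, and freeze the measured segments for chlorophyll.

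Compare Fv/Fm, VJ and the electron transport yield first, using depth as a fixed effect and transect as a block, with each station's mean as the replicate. Treat fluxes per reaction centre as secondary, because leaf optics change with depth and can mimic antenna differences. Lower Fv/Fm at 1 m may reflect lingering photoinhibition, which you can check by holding spare shoots overnight in aerated seawater.

Growth light may also alter excitation sharing between PSII units (connectivity), which lowers apparent fluxes per centre. If your 50, 100 and 300 µs readings are clean, multiply each trace's fluxes by 1 + C, where C = (WE − W)/[VJ × W × (1 − WE)], W = (F100 − F50)/(FJ − F50) and WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). Read FJ at 2 ms and use F50 as the origin throughout. This model is debated and may not hold for eelgrass, so report whether depth differences appear both with and without it.

OJIP describes dark-adapted potential. If you want the budget between photochemistry and heat loss in daylight, borrow a PAM fluorometer and measure Y(II), Y(NPQ) and Y(NO).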